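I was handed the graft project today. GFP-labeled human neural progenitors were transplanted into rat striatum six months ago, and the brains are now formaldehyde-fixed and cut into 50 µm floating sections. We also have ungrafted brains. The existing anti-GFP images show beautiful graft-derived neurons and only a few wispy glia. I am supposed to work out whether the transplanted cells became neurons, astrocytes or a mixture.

I should heat-unmask a series and compare it with unheated neighbors before concluding anything about fate. Formaldehyde probably conceals GFP epitopes, and slender astrocytes could drop out of view long before neurons do. I would then mistake them for host cells or blame silencing. Neither a clean ungrafted brain nor good antibody penetration would warn me.

I'll alternate consecutive sections from each rat between two trays, adding ungrafted tissue to both. After washing, one tray's sections get 15 minutes at 80°C in 0.1 M Tris with 50 mM glycine, pH 8.0. I'll let them cool and rinse with 0.1 M phosphate buffer. I can't assume a bench-temperature quench would substitute.

From there, the trays are treated alike. Blocking takes 12 hours at 4°C in phosphate buffer with 0.4% Triton X-100 and 10% horse serum. Primaries go into that same mixture for 12 hours at 4°C, starting at 1:1,000. I'll pair rabbit anti-GFP with mouse anti-NeuN or anti-GFAP, adding SOX9 where GFAP is sparse. Then I'll wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount.

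The confocal settings must stay fixed and pick up faint processes. Each tray's ungrafted tissue supplies its threshold, since heating may change background. Within matched graft regions, I'll divide GFP and marker double-positives by all marker-positive cells. That denominator includes host cells, but it serves for comparing detection.

A higher fraction after heating, with blank controls and intact morphology and markers, means I heat everything for the fate analysis. No gain means I drop the step. I'll reserve untreated sections for native fluorescence either way.

This idea rests on slim, qualitative evidence in mouse tissue. I don't know how much it matters for human grafts until I see my pairs.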